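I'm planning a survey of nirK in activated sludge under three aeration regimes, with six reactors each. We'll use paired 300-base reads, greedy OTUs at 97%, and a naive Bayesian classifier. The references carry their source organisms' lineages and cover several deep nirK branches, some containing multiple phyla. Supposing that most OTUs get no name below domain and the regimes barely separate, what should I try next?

Start with those branches that contain multiple phyla, because they mean your labels cut across the sequences' own relationships. A classifier that requires agreement among repeated guesses probably struggles in that position. It can find the right neighbourhood every time, yet pick a differently named neighbour on each attempt.

Here a well-represented nirK branch could be reported as unclassified Bacteria, tempting you to blame novel organisms or short reads. This problem arises with nrfA, another diverse nitrogen-cycle gene. For nirK it is a suspicion, which you can test without more sequencing.

Put the references on a protein tree and assign each copy to a published clade, or to a well-supported one that you define. Leave doubtful placements unassigned. Prefix every rank with the clade, from `CladeX_Bacteria` to `CladeX_Genus`, then classify against identical references with and without prefixes. If the labels are responsible, OTUs formerly stuck at domain should gain at least a clade. Use held-out references to measure errors and set the cutoff.

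Weak separation needs its own check, since renaming changes no OTU counts. With nrfA, greedy clustering can coarsen names and hide treatment differences, though the evidence is limited. Recluster with OptiClust at 97%, and compare the two full tables by PERMANOVA over about ten rarefactions before concluding that aeration does little.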